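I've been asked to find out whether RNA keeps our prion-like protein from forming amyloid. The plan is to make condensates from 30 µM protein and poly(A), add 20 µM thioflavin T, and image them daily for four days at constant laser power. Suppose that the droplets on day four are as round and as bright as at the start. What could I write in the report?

I'd be arguing from an absence of visible change to an absence of reaction. That holds only if the reaction couldn't take place without showing itself. With a marker that is positive from the first minute, I have no assurance that product will make any noticeable difference.

My marker is the droplets' glow, which at first probably reflects dye held still by viscous surroundings. And condensates can keep both that glow and their shape, seemingly unaltered, in a sample that is forming amyloid. The evidence is narrow and the explanation unknown, but it's enough to spoil my inference. I could write that the droplets looked the same. Writing that RNA protects the protein might credit it with preventing something that went ahead anyway.

So I need a bulk curve, with and without poly(A). I'll read sealed wells every 15 minutes from mixing, at 440 nm excitation and 485 nm emission, holding temperature and agitation constant. Each condition gets its own blank, including RNA where appropriate. For any clear, sustained rise, I'll report the time to half the change between fresh condensates and the plateau, across independent preparations. I'll also put fresh and aged material on negative-stain grids for electron microscopy. If the curve is flat and I find no fibrils, I'll write "no conversion detected". If it rises and new, unbranched fibrils appear, I'll report conversion and its half-time, however unchanged the droplets look.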